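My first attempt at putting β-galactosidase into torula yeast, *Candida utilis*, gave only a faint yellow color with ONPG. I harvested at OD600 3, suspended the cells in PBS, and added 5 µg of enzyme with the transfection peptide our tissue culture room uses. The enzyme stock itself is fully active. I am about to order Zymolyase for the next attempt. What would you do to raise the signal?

Intact torula yeast takes up β-galactosidase with Xfect about as well as spheroplasts do, so Zymolyase is unlikely to help. Check that your peptide is Xfect, since other reagents may differ. Then change the buffer and harvest earlier. Regrow in YPD, collect below OD600 1, and wash into 10 mM MES, pH 6.0, adding no salt. Form complexes for 30 minutes and incubate with cells for 60. A gain of two- to threefold is a reasonable expectation. Verify it alongside PBS and enzyme-only samples, trypsinizing before lysis to remove surface activity.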